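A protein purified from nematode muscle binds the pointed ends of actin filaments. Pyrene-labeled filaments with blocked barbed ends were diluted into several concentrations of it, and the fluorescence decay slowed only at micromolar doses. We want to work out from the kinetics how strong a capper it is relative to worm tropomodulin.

An end's net growth is k₊[monomer] − k₋. Dilution mainly reports k₋, whereas excess monomer emphasizes k₊. If a capper's effect saturates as c/(K + c) at concentration c, with maximal inhibition A, the relative rate is r = 1 − A·c/(K + c). Nothing requires addition and loss to share K, which can be a hundredfold lower for addition.

Therefore, titrate both proteins from low nanomolar upward on barbed-end-capped seeds, add 2 µM pyrene-actin, and fit the normalized initial slopes. Compare growth and shrinkage midpoints separately. Evidence for the gap covers one protein family, so measure yours.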